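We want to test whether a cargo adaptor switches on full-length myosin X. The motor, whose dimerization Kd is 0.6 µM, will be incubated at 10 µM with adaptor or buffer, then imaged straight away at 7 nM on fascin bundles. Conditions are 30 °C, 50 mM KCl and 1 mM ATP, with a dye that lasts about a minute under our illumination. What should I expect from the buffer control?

Most people would ask whether bleaching will cut runs short, but a minute is ample for events lasting about three seconds. I would look instead at the move from a concentrated incubation to an immediate, dilute readout. Whatever assembles in the first step enters the second already assembled, and stays so until it has had time to fall apart. You cannot get that time from Kd, and an estimate based on an assumed association rate is too loose to rely on.

Even with buffer alone, about 84% of your chains will be paired during incubation. The 2% calculated for 7 nM is merely where they are heading. If you count on an empty control, you may mistake its activity for contamination with adaptor. Worse, if the control waits longer before loading, you could attribute a difference in timing to activation.

Expect the control to move, at around 660 nm/s for about 2 µm per run. Myosin X newly diluted from well above its Kd contains enough active native dimers for single-molecule tracking without any cargo, autoinhibition notwithstanding. This is probably because the dimers dissociate slowly, but neither their fraction nor their lifetime is known, so I can't give you a run frequency.

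Design the experiment to detect an increase over that baseline. Prepare chambers in advance, make a separate dilution for each, and keep the delay to imaging short and identical in both arms. Count runs per actin length per minute in unbleached fields as time passes. Add a pair of samples left at 7 nM before loading, since a quieter buffer control there would support carryover as the source of the baseline.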